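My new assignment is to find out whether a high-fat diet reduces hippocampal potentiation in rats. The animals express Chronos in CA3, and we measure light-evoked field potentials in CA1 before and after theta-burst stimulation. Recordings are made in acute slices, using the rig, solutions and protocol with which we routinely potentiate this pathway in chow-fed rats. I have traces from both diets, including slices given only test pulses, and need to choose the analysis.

Borrowing a protocol becomes risky when it moves from slices into awake animals, where labs get mixed results and each preparation needs checking. In awake mice, orbitofrontal-striatal responses seem to ignore theta-burst and 5 Hz, yet fall after sustained 60 Hz. My recordings stay in the slice preparation where our protocol already works, so I can proceed normally. I'll express responses as percentages of baseline, subtract the test-pulse-only change, average within rats, and compare diets with a confidence interval. The chow group supplies the routine check on induction.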